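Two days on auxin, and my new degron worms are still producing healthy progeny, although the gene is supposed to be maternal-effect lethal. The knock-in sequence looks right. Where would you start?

I'd start with the TIR1. A maternal product has to be degraded in the germline, and common somatic drivers such as eft-3 won't do that reliably. Check that your strain carries a germline driver, such as sun-1 or mex-5, and that both TIR1 and the degron allele are homozygous. If yours is gld-1, which acts mainly in the distal germline, it may leave some targets intact in the progeny, so check the embryos and try sun-1 if the protein persists.

If that's all in order, work through these:

- The germline TIR1 may be silenced, even with a correct genotype. Look for its fluorescent marker in the gonad, if it has one, and thaw an earlier stock or recross if it's gone.
- The auxin may be wrong or degraded. Standard TIR1 is usually used with 1 to 4 mM IAA or K-NAA, while TIR1(F74G) needs about 1 to 10 µM 5-Ph-IAA. Add it to agar cooled to about 55°C, store plates cold and dark, and keep lawns thin.
- Depletion may be incomplete, since a little protein can be enough for an embryo. Use the top dose and start at L1, or at L4 if that makes them sterile.
- The degron may be inaccessible, cleaved off or missing from an isoform. Check the gene model and consider tagging the other end.

The quickest test is to put your L4s and a proven germline degron strain with the same TIR1 variant on fresh plates, alongside solvent controls. Examine the target in oocytes and early embryos the next day, by fluorescence or by staining for the tag. If neither strain responds, suspect the plates. If only the control responds, suspect your TIR1 or tag, and cross your allele into the control's TIR1 background to separate them.

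When scoring, move mothers to fresh auxin plates after 24 hours and count hatching only from later eggs, since early escapers can hide a real effect.

If the protein disappears and the progeny still thrive, add RNAi or put the degron allele over a null. Also check that the reported lethality comes from a clean null allele.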